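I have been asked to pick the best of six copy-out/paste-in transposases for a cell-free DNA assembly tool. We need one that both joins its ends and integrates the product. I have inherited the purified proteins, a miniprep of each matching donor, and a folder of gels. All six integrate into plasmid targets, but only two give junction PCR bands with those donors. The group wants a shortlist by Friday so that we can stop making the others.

I cannot drop those four yet. The miniprep donors were supercoiled, and an enzyme that likes supercoiled targets may still join ends detectably only on linear DNA. My shortlist might merely reflect tolerance of supercoiling. I will open each donor at one backbone site, keeping the ends and flanks whole, and add protein afterward. Cutting the old reaction products would prove nothing. Linear donor will be my primary test, with matched supercoiled tubes for comparison. The precedent is only one enzyme, so I will judge each candidate from its own pair.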